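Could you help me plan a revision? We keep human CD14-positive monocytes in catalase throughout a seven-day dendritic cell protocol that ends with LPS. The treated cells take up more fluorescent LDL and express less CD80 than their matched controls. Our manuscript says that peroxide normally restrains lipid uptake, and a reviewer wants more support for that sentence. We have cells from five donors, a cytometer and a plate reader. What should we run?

Data like yours arise from cells that have had a week to adjust to an enzyme working outside them. Catalase removes peroxide from the medium, but the cells apparently respond by producing more oxidant. Expect roughly a third less peroxide outside and a signal around half again as bright inside. Your extra LDL uptake could therefore reflect an oxidant excess. I would proceed in this order.

1. Repeat the cultures and confirm scavenging in the supernatant with Amplex UltraRed and peroxidase.

2. Stain cells from those wells with CellROX. For every donor, compute (treated stained median − treated unstained median)/(control stained median − control unstained median). A value above one is compatible with working catalase. Include a first-day sample, since LDL uptake can shift that quickly.

3. Spend most of your effort on a rescue experiment. Give both catalase and control cultures vehicle, DPI to inhibit NADPH oxidase, or MitoQ as a mitochondrial antioxidant. Start near 10 µM DPI and 20 nM MitoQ, and adjust until fluorescence falls without loss of viability. If LDL uptake and CD80 move back toward control values, increased intracellular oxidants are implicated and your sentence needs rewriting. If the drugs imitate or strengthen catalase's effect, your oxidant-loss reading gains support.

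4. Look for feedback by blocking LDL uptake, then remeasuring CellROX and CD80/CD86. Dimmer cells would suggest that uptake helps sustain the signal. Titrate antibodies against LRP1 or the LDL receptor in both arms, because 10–15 µg/mL can depress these markers in controls.

5. Try glutathione peroxidase as an independent scavenger, allowing for a weaker effect. Include inactivated catalase, and test your stock for endotoxin.

In your reply, describe any rise as an increased intracellular oxidant signal. CellROX does not single out H₂O₂, and DPI also acts on mitochondrial flavoproteins. Support for this pattern is limited and compensation is still a hypothesis, so let your own measurements carry the argument.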